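A stem cell biologist would reasonably assume that fewer CD201-positive cells means fewer blood stem cells. From today's reading, though, mouse stem cells lower this surface marker within hours of inflammation while their numbers hold steady. They need to be counted by other markers, with CD201 scored separately.

I also read that stimulated macrophages can rupture and cease contributing to a well's oxidant signal, so they seem no more responsive than mutants that stay whole. Glycine prevents the rupture. Both assays lose sight of cells precisely because those cells responded.

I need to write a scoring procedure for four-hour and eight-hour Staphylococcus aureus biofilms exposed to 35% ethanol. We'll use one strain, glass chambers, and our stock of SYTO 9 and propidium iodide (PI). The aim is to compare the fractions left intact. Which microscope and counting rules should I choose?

I must avoid requiring a cell to retain something that the treatment can take away, or I'll miss the strongest effects. Nucleic acids are my CD201: without them, a cell can't register with PI, much as a ruptured macrophage can't register in its well. Whichever biofilm empties more readily would look tougher than it is.

I can't borrow the glycine trick, since membrane damage is what I'm measuring. I also have to allow for SYTO 9 binding at the periphery, where PI won't replace it. Apparently emptied cells can look live in widefield, so those counts would only bound survival from above and damage from below, and then only with little extracellular PI.

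Since laboratories report different things, I'll check for rings at both ages by structured illumination, alongside untreated and killed controls. Using separate channels, I'll count PI-free green interiors (I), red interiors (R) and hollow green rings (H), and report I/(I+R+H).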